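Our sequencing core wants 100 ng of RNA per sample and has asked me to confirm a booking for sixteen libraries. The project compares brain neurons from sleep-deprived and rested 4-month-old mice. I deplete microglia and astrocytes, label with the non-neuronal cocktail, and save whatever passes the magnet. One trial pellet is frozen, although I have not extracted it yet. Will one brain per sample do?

It might, but one preparation can give as few as roughly 24,000 cells or upward of 450,000. Extract that pellet and measure it. If it falls short, book the same low-input preparation for all sixteen samples.

More importantly, find out whose RNA it is. Purity with this cocktail can be 90% or above, but a generous yield can also include endothelial cells and oligodendrocytes that slipped past the magnet. Variation in their numbers could masquerade as a sleep effect.

Use some RNA for RT-qPCR of Map2 and Tubb3 versus Pecam1, Cldn5 and Olig2, and screen Aif1, Gfap, Kcnj8 and Rgs5 too. Should endothelial markers stand out, put about 10 µL of CD31 MicroBeads into the anti-biotin bead incubation. Should Olig2 stand out, try removing O4-positive cells before adding the cocktail.

What works in one lab does not always transfer, so run one suspension both ways and see whether those markers drop relative to Map2. Measure the RNA again before confirming the booking, because removing contaminants also removes their RNA.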